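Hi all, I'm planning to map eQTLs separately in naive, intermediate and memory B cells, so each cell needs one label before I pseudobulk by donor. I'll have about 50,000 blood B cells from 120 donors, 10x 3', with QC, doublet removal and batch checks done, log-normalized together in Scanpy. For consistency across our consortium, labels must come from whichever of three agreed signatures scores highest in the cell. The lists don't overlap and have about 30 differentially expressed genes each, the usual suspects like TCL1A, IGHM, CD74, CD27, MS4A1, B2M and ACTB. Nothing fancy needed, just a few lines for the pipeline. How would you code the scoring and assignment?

Consider a naive B cell arriving at the scoring step with a few thousand UMIs. It has dozens of counts each from CD74, B2M and ACTB, a few from TCL1A, and zeros for many other markers. Log normalization compresses that gap but preserves it. If each list is simply averaged, the one richest in abundant genes starts ahead in this cell and nearly every other, and can win whatever TCL1A or CD27 says. Equal list lengths and the absence of overlap do nothing to remove that head start.

The obvious call, Scanpy's score_genes, subtracts controls drawn from matching expression bins. However, the top bin covers a very wide range, and genes such as B2M and CD74 sit far above most of their controls. A list-specific offset can therefore survive. That is harmless when comparing one score across cells, but your cell is labelled by comparing different scores. It could enter the wrong pseudobulk without any error message, blurring the subtype-specific eQTLs. Your doublet and batch checks address other problems and would not reveal this one.

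Standardizing each gene across all cells removes the offset while keeping the agreed lists and the highest-score rule. Do this over the pooled donors, since scaling within donors would partly erase real differences in their subset proportions. With sigs as your dictionary of upregulated genes per subset, write `genes = [g for v in sigs.values() for g in v]`, then `X = sc.get.obs_df(adata, keys=genes, use_raw=False)` and `Z = (X - X.mean()) / X.std()`. Score with `S = pd.DataFrame({k: Z[v].mean(axis=1) for k, v in sigs.items()})` and assign with `adata.obs["subset"] = S.idxmax(axis=1)`. Cells near a boundary will remain uncertain, as they would under any forced assignment.

I would use these averaged z-scores, then sum raw counts by donor and label. Because the scaling depends on the cohort's composition, share the gene means and standard deviations with the code so the consortium can apply the same boundaries.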